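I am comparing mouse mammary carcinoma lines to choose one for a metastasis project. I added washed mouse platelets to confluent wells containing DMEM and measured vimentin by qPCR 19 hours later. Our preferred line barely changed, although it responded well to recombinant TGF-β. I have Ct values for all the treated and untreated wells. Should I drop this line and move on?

Dropping it now could blame the cells for an effect of the medium. DMEM contains about 1.8 mM calcium, which probably lets washed platelets activate before they reach the monolayer. Try chelating most of it before adding more platelets or removing serum.

Give the cells fresh medium, then add EGTA to 0, 1, 1.5, 2, 2.5 or 3.5 mM immediately before the platelets. For 2 mM in a final 500 µL, use 10 µL of 100 mM stock. At each dose, compare buffer, platelets at 2 × 10⁷/mL and TGF-β at 20 ng/mL. Rinse and collect RNA at 18–20 hours.

Keep the dose that gives the strongest platelet response without altering baseline expression, attachment or the TGF-β response. Expect a narrow window near 2 mM, since going above 3 mM can almost eliminate induction. The evidence is limited to one line, so your zero-EGTA wells must establish whether mouse cells benefit.

Before ranking the lines, also compare their untreated vimentin levels, because a high baseline shrinks fold change.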